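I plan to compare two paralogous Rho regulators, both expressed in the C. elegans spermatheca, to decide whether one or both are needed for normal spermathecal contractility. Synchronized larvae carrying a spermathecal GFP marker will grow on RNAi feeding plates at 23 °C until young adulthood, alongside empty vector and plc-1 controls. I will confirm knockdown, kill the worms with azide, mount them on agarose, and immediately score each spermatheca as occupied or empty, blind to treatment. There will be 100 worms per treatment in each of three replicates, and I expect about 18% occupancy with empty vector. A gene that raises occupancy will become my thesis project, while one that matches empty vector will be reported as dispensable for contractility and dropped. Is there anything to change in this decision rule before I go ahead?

The costly half of your rule is dropping a gene, so consider how an important regulator could match empty vector.

Failed RNAi is covered by your knockdown check, and scoring bias by blinding. Azide could disturb the tissue, but immediate scoring and identically treated controls limit that concern, while plc-1 shows whether you can detect trapping. Sampling is adequate for large effects: counting 3 × 100 = 300 worms per treatment, the standard error of a difference is about √(2 × 0.18 × 0.82/300) = 0.03, before replicate variation.

The harder issue is whether occupancy tracks contractility. It reflects both how often oocytes enter and how long they stay. Feeding RNAi can also affect the sheath and germline, so fewer ovulations could conceal slower exit. Rho regulators can also restrain contraction. Losing a GAP, for example, could speed transit, pinch embryos or upset valve timing, leaving occupancy lower or nearly unchanged. Your plc-1 control does not establish sensitivity to those defects.

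Then there is the assumption that each gene's contribution shows while the other is present. These are paralogs expressed in the same tissue, so either might cover for the other. Both single knockdowns could be effective and look normal, and you would discard a pair that is jointly essential. Redundancy is only a possibility, but nothing in your design tests it, and it bears directly on your question.

I would therefore change the rule in two ways. First, add a double knockdown, confirming that both targets fall and matching the RNAi dose in the singles with empty vector bacteria. Second, before dropping either gene, film ovulations in a modest set of live worms from the single, double and control treatments, scoring entry, transit time and embryo shape.

Keep a gene if its loss changes occupancy or transit in either direction, alone or by modifying its paralog's phenotype. If everything is normal, report no detectable defect at the knockdown achieved, since residual protein could suffice. I expect your snapshot to catch strong exit defects, and although I cannot predict whether this pair is redundant, I am confident that normal occupancy alone cannot establish dispensability.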